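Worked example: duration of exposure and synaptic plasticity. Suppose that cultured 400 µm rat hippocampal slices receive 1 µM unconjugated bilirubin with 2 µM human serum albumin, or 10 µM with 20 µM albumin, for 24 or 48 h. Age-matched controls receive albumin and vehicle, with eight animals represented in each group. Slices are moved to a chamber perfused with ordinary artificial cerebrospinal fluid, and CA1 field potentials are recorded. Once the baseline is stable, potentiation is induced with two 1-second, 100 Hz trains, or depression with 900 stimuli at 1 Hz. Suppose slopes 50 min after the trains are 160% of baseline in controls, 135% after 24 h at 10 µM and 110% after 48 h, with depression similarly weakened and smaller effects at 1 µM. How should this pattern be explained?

I notice that recording in ordinary fluid assumes the treatment washes out, as a water-soluble drug would. Bilirubin partitions into membranes, so some could remain and interfere directly with induction. To explain this pattern, though, the retained amount would have to rise substantially during the second day. Equilibration across a slice this thin should take roughly hours, and both groups are perfused to a stable baseline. Residue may contribute, but accumulating injury explains the progression better.

I also notice that both doses have the same bilirubin-to-albumin ratio, so free bilirubin will differ much less than tenfold. The higher dose provides a larger reservoir against uptake and degradation, which fits its stronger effect. Ageing in culture and albumin itself are covered by the matched controls.

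I would read this as an impairment of plasticity in both directions that grows with bilirubin exposure time and dose. At 10 µM, potentiation falls from 60 percentage points above baseline to 35 and then 10, losses of about 40% and 80%. Since both protocols depend on NMDA receptors in CA1, reduced receptor function or downstream calcium signalling is the likeliest shared cause, although these recordings do not identify the molecular target.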